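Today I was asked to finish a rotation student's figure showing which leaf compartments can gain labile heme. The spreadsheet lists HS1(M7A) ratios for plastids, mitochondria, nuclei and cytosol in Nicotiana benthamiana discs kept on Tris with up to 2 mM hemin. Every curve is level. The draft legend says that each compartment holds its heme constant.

Even the cytosol stayed flat, and the bath contained no surfactant. Probably little hemin entered, so that legend is unsupported. I will drive synthesis internally, giving discs 0.5 to 2 mM 5-aminolevulinic acid for 24 dark hours, and suppress it in others with 125 to 500 µM gabaculine for a day. Relative to mocks, EGFP/mKATE2 should drop with the first and climb with the second in cytosol, plastids and mitochondria, with nuclei barely moving. Labs disagree here, so I will check hemin again alongside them.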